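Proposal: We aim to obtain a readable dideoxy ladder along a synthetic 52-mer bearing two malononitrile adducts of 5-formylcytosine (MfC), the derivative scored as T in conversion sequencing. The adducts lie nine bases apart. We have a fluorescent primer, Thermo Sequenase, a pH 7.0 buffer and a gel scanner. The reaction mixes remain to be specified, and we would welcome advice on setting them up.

Review: The proposal describes a modified base by the letter it yields in another assay. Such shorthand hides the possibility that a polymerase accepts several partners there, and that the one it inserts most easily is a poor foundation for the next addition. Supplying more of the expected partner then increases the number of stranded chains.

In your case, the shorthand invites extra dATP. That would give truncated products in every lane at the first adduct, and chains that got past would face the same hazard nine bases later. You would obscure both sites and weaken the end of the ladder.

At pH 7.0, Thermo Sequenase puts both A and G opposite MfC, and it is A that makes it pause. Build the mix to favour G, with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Incubate 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL at 60 °C for two hours. The four tubes should receive, respectively, 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP. These lanes alone may make MfC look like C. Judge residual pausing in an additional tube without terminator, and if it is strong, reduce the dATP:dGTP ratio further, keeping each terminator proportional to its dNTP.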